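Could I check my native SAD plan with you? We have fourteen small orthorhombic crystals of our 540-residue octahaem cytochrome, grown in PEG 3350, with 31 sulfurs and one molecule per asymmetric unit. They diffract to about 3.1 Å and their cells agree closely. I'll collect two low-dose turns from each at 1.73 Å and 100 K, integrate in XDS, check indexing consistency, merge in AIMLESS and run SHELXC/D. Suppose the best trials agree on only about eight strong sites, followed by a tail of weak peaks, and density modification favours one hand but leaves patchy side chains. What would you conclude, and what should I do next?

Those eight sites would most likely be your haem irons. At 1.73 Å you are just on the absorbing side of the iron K edge, near 1.74 Å, so each iron contributes roughly four anomalous electrons against about 0.7 for sulfur. Because the contributions add as squares, the eight irons supply around nine-tenths of the anomalous scattering power. You are effectively doing iron SAD, and a drop after eight peaks is what success should look like.

The weak tail probably mixes sulfurs with noise. If the haems have the usual c-type attachment, sixteen of your sulfurs belong to the linking cysteines, close to much stronger scatterers, and I would not expect SHELXD to pick them out reliably at 3.1 Å.

Other explanations fit less well. Serious non-isomorphism is unlikely given the matching cells and reproducible sites, and orthorhombic indexing is only ambiguous if axes are nearly equal, which your check covers. X-rays may well reduce the irons, but they remain in their porphyrins, and you are far enough above the edge that a small shift should matter little. A false solution is possible, though one that gives the expected iron count and a preferred hand would be surprising. Patchy side chains are normal at this resolution, especially without noncrystallographic averaging. The main remaining risk is that automatic building will thread polypeptide through unassigned haem density.

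I would collect as planned and continue with those data. Refine the eight sites as iron in Phaser, using the preferred hand, and let log-likelihood-gradient completion add the sulfurs before repeating density modification. Place the haems before tracing, expecting flat density around each iron and neighbouring irons roughly 9 to 13 Å apart. Then use the haem-binding motifs and recovered sulfurs to fix the sequence register, and iterate building with MR-SAD phasing.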